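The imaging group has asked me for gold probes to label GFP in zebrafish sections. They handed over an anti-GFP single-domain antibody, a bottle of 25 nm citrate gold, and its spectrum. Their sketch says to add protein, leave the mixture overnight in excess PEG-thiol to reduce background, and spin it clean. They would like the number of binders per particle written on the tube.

What will hold this protein through a night in thiol? I cannot trust surface contacts or native cysteines. Even with a head start and spare room on the gold, adsorbed protein may be undetectable after washing, probably through displacement. With a sulfur-ended tether, I can expect to keep around half.

So I will first react it with a 20-fold molar excess of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, overnight in HEPES-buffered saline at pH 8.6. I will then offer about 50 molecules per particle for two hours, fewer if the gold aggregates, before the overnight backfill and washes. All three incubations belong at 4 °C.

For the count, I will get particle concentration from absorbance, strip with DTT, heat in SDS for 15 minutes at 95 °C, and spin out the gold. A fluorescently stained gel with plain and PEGylated standards gives protein mass, which I divide by molar mass and moles of particles.

Not every lab sees adsorbed protein disappear, so I will carry an untethered sample alongside to find out whether ours does.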